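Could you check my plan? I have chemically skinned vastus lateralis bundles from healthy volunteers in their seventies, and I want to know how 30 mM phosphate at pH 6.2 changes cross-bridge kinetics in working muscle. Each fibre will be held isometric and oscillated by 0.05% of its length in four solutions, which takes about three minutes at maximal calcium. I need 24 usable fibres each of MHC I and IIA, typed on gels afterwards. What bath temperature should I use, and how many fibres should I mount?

Your length changes are tiny, and that matters because the reputed heat fragility of fast fibres appears to depend on imposed movement and end attachment. Use 37°C and expect only about 5% exclusions in either type. Cooling can reverse the effect of phosphate and acidosis on IIA kinetics.

Fix both ends with glutaraldehyde and put fresh T-clips on the fixed regions. Include 5 mM ATP, 15 mM creatine phosphate, creatine kinase and 1 mM dithiothreitol. Set sarcomeres to 2.65 µm, activate maximally at 15°C, relax and reset their length. Warm in relaxing solution over 1–2 minutes, rezero force and pass through low-EGTA pre-activating solution. Sweep 3–200 Hz, rejecting fibres that lose over 10% of their tension or fit poorly.

You need 24/0.95, or 26, per type, rising to 28 with a cautious 12% allowance. Because you type afterwards, divide by the MHC I share of roughly 0.35 and mount 75–80 fibres.

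These expectations rest on one laboratory's experience and may omit preparation breakages, so track your losses by type. If they clearly exceed 12%, inspect fixation and handling before cooling.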